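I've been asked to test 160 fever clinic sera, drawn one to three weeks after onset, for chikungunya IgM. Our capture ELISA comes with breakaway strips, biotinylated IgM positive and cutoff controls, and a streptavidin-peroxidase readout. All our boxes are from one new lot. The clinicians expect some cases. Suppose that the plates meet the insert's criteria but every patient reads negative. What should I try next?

My instinct would be to move on to dengue. But my evidence that the test worked would come from a control that reaches the readout by a shorter route than the samples take. A control like that vouches only for the steps it uses. Anything it skips can break unnoticed, leaving a result that looks just like true absence.

A patient's well needs capture antibody, specific IgM, antigen, biotinylated detection antibody and streptavidin-enzyme. The controls bring their own biotin, so they need neither antigen nor detection antibody. If either is bad in this lot, I'd get valid plates full of false negatives and send the clinicians after the wrong disease. Opening another box would probably repeat the error.

So I'd hold the negatives as unverified, and accept them only from a run in which an independently confirmed chikungunya IgM serum reads positive. First I'd screen the lot with 8 to 10 known sera, spanning negative, weak and strong, beside a working lot if I can borrow one. If it passes, I'd retest the patients with a weak positive and a negative serum in every run. If it fails, I'd notify the manufacturer and retest all 160 with a working lot or another validated assay, including those same two sera.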